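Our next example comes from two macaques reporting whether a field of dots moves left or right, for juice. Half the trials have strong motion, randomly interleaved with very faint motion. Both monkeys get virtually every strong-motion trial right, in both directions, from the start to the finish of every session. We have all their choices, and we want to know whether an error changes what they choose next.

Recall that when animals spend stretches ignoring the stimulus and favouring one side, pooling can turn post-error switching into apparent repetition, and we separate trials with a latent-state model. But such stretches would produce mistakes on strong motion, and these monkeys make essentially none. So go ahead with the ordinary regression on all trials. For each monkey, predict choice from motion, session bias and about seven lags of signed rewarded and unrewarded choices. Read the error weights as they stand: negative means switching, and positive means repeating.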